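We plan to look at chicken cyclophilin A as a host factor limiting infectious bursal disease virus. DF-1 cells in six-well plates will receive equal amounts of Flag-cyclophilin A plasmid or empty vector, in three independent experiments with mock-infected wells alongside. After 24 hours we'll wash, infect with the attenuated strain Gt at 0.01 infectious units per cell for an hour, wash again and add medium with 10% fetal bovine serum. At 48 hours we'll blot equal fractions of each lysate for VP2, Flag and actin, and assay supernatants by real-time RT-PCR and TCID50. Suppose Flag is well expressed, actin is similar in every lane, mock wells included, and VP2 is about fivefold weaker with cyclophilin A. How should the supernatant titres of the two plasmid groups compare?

The prediction depends on what separates the two groups besides cyclophilin A activity. Both receive the same amount of DNA, transfection reagent, inoculum, washing and serum, so general transfection stress and any response to foreign DNA should largely cancel. The burden of making extra protein does not automatically cancel, and it could lower yield by killing cells or slowing their growth.

To explain a fivefold fall in VP2, however, that burden would have to remove a large share of the cells or seriously impair them. Because equal fractions of lysate are loaded, actin reports roughly how much cell material remains in each well, and such a loss would show. Actin is similar throughout, including in mock wells, which also argues against VP2 being lost through greater detachment of infected cells in one group. A modest growth difference could escape a blot, but is unlikely to account for this effect.

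A second question is whether VP2 in the lysate tracks virus in the medium. Cells could retain less VP2 because they release virus faster, but that would require most of the capsid protein to have left, and release of this non-enveloped virus is substantially tied to cell lysis, for which the actin gives no support. At 0.01 infectious units per cell, the 48-hour signal reflects several rounds of replication, with little contribution from the washed inoculum. Less VP2 therefore most simply means fewer infected cells or less production per cell, and either reduces progeny.

Supernatant titres should be lower with cyclophilin A than with empty vector, with viral RNA falling in the same direction. A rough expectation is a severalfold drop, around 0.5 to 1 log10 TCID50. The ratio need not be exactly five, since blots are semiquantitative and endpoint titrations are coarse. That result would support overexpressed cyclophilin A limiting Gt replication in DF-1 cells.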